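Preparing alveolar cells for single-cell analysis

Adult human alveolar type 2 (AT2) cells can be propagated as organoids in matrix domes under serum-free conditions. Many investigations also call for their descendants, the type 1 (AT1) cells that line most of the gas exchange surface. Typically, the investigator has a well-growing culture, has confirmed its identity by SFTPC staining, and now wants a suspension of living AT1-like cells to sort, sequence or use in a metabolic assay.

The decisive choice is the differentiation medium. Conventional recipes remove Wnt activators and growth factors and add a LATS inhibitor to activate YAP. Although AT1 markers rise strongly, adult organoids can become compact and vacuolated, and very hard to separate without damage. Removal is unnecessary, because LATS inhibition induces the AT1 marker AGER in complete expansion medium while growth continues.

1. Grow the organoids for about ten days.
2. Supplement complete expansion medium with a LATS inhibitor, keeping CHIR99021, growth factors and the usual inhibitors. TRULI at 10 µM is a starting dose borrowed from other protocols.
3. Treat for seven days, feeding every two to three days. Darkening, increased density and some attachment to the plastic are expected.
4. Disrupt the domes in about 1 mL of TrypLE per well of a six-well plate, and incubate at 37°C.
5. Pipette and examine every four minutes until most cells are single. This can take thirty minutes, compared with two to four for untreated organoids.
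6. Add 10 mL of cold wash medium and centrifuge at 400 × g for five minutes, washing again if matrix persists.
7. Identify AT1-like cells by AGER, since AT2 cells remain. Rewarm before loading membrane potential dyes, and confirm an uncoupler response in mitochondrial assays.

Optimize dose and digestion on spare domes, scoring live AGER-positive singlets per dome. Compare the suspension with intact organoids stained for AGER and SFTPC, because digestion may destroy fragile cells or epitopes.

Most AT1-like cells recovered are transitional. The health advantage is inferred from appearance, growth and handling, and surface sorting and metabolic readouts require local validation. Pilot media containing EGF in place of heregulin-1, and fetal or pluripotent-derived cultures. Withdrawal remains reasonable for fixed or lysed samples. For flat morphology, move treated cells to air–liquid interface culture on collagen I or invasin.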